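Extraction and separation can break weak associations, which then seem never to have been there. RNA–DNA hybrids at a freshly induced yeast gene can go undetected in purified DNA, probably because they don't survive its preparation. Hybrids at a continuously expressed gene still appear, so the assay looks sound.

Or take a protein complex treated with the crosslinker DSSO. It can be whole in solution yet run as halves on a native gel, possibly because an interface was modified but never bridged. Both methods report only what endures them.

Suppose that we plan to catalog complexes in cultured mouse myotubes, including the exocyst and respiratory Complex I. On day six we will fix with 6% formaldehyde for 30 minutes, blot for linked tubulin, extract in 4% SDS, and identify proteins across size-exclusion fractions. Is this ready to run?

Again we ask associations to withstand an ordeal that selects the strongest. SDS is our purification or gel, tubulin is our reassuring control gene, and any unbridged complex will drop out of the catalog.

In human cells, this fixation preserves the exocyst, but leaves matrix-facing Complex I and the small mitoribosomal subunit largely monomeric in SDS, probably from too little crosslinking. Myotubes need a test before we proceed. Add a known complex from each compartment to the blot, including Complex I, and run one native separation. Wherever a complex holds together only natively, use the native profile.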